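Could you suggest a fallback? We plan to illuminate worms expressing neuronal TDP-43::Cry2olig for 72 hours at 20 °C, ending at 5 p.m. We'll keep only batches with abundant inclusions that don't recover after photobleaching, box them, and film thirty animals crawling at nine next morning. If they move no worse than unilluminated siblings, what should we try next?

Most people would suspect a weak lamp, but your selection already guarantees induction. I'd look instead at the brief observation being used to vouch for sixteen hours. Slow change looks like no change until enough time passes. Some ceramic bone scaffolds, for instance, spare red cells for an hour yet burst many within a day.

Photobleaching could likewise miss gradual dispersal, leaving you to call inclusions harmless in worms that no longer have them. These inclusions can remain immobile after six dark hours, yet dissolve at around twelve, with the signal eventually becoming mainly nuclear again.

Results vary between labs, so check your strain. Count inclusions at lights-off and 1, 6, 12, 16 and 24 hours later, using separate cohorts. Meanwhile, end illumination in the morning, finish filming within six hours, and image siblings as you film.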